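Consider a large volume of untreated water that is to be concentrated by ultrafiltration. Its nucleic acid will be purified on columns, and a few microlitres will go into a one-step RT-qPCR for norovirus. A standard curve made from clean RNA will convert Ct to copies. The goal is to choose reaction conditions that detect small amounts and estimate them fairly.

With efficient amplification, each cycle doubles the product. Thus estimated copies = true copies × 2^(−d), where d is the sample's delay relative to a standard containing equal RNA.

Now take what additives do. In at least one such purified concentrate, T4 gene 32 protein lowers Ct by several cycles. BSA at 400 ng/µL lowers it by roughly one at most, so choosing BSA alone can forfeit the larger gain.

Let the protein advance the sample by s cycles and clean RNA by w. If both receive it, the delay becomes d − s + w. If only the sample does, the estimate is 2^w times higher than that. Because w may not be zero, standards and samples must share a mix.

The gain varies between labs, so s and w have to be measured. Spike extract and clean water equally, and run each in triplicate with and without 25 ng/µL protein, alongside unspiked and no-template controls.

Use the protein throughout if s exceeds replicate scatter or detection is restored. Otherwise, omit it and dilute or repurify extracts that lag.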